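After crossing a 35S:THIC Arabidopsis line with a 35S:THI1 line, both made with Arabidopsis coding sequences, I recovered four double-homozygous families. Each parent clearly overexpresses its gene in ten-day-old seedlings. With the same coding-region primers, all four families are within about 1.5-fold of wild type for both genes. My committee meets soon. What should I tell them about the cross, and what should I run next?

Announcing that the cross silenced both transgenes could write off families with more than ten times the usual free thiamin. Single-gene parents typically gain little vitamin. Combining them can boost the pathway and apparently suppress native transcripts, which your primers also detect. This includes THI1, although only THIC has the riboswitch.

Tell the committee that both transgenes may still be working and thiamin may be well above normal, pending these tests.

Harvest families, parents, and wild type at one hour, taking RNA and metabolites from shared plates. Assay transcribed regions unique to each construct, confirming that wild type is blank. Scale those signals to a weak verified overexpressor and totals to wild type, without subtracting them.

Measure thiamin, its monophosphate and pyrophosphate, and the precursors HMP and HET by LC–MS/MS. The three vitamers should sum, in moles, to the thiamin in a phosphatase-treated half of the extract. Present that total and free thiamin separately.

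Absent transgene RNA with wild-type chemistry would support silencing. Native suppression remains an inference, which native-only untranslated-region assays can test.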